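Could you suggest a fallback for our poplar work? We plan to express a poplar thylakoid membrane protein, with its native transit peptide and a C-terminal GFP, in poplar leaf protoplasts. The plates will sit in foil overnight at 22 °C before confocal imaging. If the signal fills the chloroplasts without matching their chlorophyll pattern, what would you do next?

Many would blame a transit peptide that the host can't recognise, but yours comes from the host species.

I would look at the transfer still required after entry. Such steps depend on the cell's machinery and state, and when they lag, the product accumulates somewhere misleading. People using the RNA-cutting enzyme Cas13 meet this when guides from the U6 promoter are made perfectly well but mostly never leave the nucleus.

Your protein could be waiting in the stroma, tempting you to discard a good construct.

Try taking off the foil. In Arabidopsis, the thylakoid protein SCY1 enters chloroplasts in darkness but needs light to reach thylakoids, probably for energetic reasons. For poplar that is only a suspicion. Split a fresh transfection for 12 hours, half under growth lights during the donors' day and half wrapped, so that you can distinguish import from onward delivery. Include stromal and envelope markers, and score about 16 cells per condition. If only the fusion moves onto chlorophyll in light, keep the construct and localize it in illuminated cells.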